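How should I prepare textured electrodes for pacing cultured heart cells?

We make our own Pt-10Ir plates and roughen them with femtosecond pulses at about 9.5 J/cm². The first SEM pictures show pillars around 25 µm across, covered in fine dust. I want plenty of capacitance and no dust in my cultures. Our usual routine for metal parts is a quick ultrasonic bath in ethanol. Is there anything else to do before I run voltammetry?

Best answer: Replace the bath with a CO₂-snow jet. On pillars like yours, even sixty seconds of ultrasound can knock away chunks of real texture as big as 5–10 µm. You would lose capacitance and stored charge, yet the remaining surface would look convincing.

Clamp the plate, tilt the nozzle about 30° from the stage, and spray. Photograph the same pillars beforehand and afterward at roughly 1,000×, 5,000× and 20,000×, adjusting distance and time until the dust just clears. Snow also chips the texture, but expect smaller pieces, up to 2–4 µm. On new plates, try spraying while lasing too. That costs about a sixth of the effective fluence but can perform better around your setting.

Next, run 45 voltammetry cycles in PBS at 50 mV/s between −0.6 and 0.8 V versus Ag/AgCl, using three or more plates per treatment and uncleaned controls. Reimage them and pick the highest charge storage and capacitance among those that stay stable. The evidence comes from short saline tests, so check for shedding in your medium.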